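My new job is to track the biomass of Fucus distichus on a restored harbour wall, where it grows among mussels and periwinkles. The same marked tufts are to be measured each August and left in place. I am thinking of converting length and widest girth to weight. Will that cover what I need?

In its relative Ascophyllum, those dimensions predict harvested weight best, but field experience suggests that mussels exaggerate the widest girth and that untangling badly fouled shoots breaks them. On this wall I could mistake settlement for growth.

Girth around all shoots 2–3 cm above the holdfast is a gentler option, though its gain in accuracy is unproven. I'll fit log cleaned weight to log(length × basal girth) using unmarked Fucus, and tolerate a looser fit. Starting this August, every marked tuft over 10 cm gets length and basal girth at each visit.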